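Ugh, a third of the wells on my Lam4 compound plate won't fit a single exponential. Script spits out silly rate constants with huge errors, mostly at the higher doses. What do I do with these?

Most likely those wells are just well inhibited. A slow trace is almost straight, so the fit can't separate amplitude from rate and returns nonsense for both. Keep them, because dropping them would bias you against your best compounds.

1. Plot the failed traces over the DMSO and no-protein controls. Shallow lines from the normal starting level mean slow transfer. Shifted starting values, jumps or erratic signals suggest an artefact. For any that start flat and then accelerate, go to step 6.
2. Refit the well-behaved traces with the plateau fixed to that of the DMSO wells, and constrain k to be zero or positive. A simple inhibitor changes how fast equilibrium is reached without moving it. Apply this across the plate, and check that the good wells keep roughly their old rates.
3. If even the controls don't plateau, use initial slopes throughout. Fit a line over the first 10 to 20% of the expected signal change, or the whole trace for wells that never get that far.
4. Subtract the no-protein rate, normalise to DMSO and fit the dose response. Wells indistinguishable from background for the whole read count as fully inhibited, and their large relative errors don't matter.
5. For odd-looking traces, run the same doses without protein. An immediate offset suggests compound fluorescence or quenching, which makes the shared plateau invalid, while drift or noise suggests precipitation or liposome damage. Exclude affected doses, note why, and fit the lower ones.
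6. For S-shaped traces, report the lag and steepest slope separately, since an exponential won't fit and initial slopes overstate inhibition. The related Aster domains can lag when premixed with excess steroid, probably until it moves into the membranes. Lam4 may differ, but if you premixed it with steroid-like compounds, see whether the lag disappears when they get two minutes with the liposomes before protein.

Don't switch to a double exponential, since extra parameters will make this worse. It's also worth having the script flag any well whose fitted half-time exceeds about a third of the read time, as that's roughly where a free plateau becomes unreliable.

On the next plate, read for longer and include a few wells with excess Lam4 to measure the true plateau. You can probably rescue this one without repeating anything.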